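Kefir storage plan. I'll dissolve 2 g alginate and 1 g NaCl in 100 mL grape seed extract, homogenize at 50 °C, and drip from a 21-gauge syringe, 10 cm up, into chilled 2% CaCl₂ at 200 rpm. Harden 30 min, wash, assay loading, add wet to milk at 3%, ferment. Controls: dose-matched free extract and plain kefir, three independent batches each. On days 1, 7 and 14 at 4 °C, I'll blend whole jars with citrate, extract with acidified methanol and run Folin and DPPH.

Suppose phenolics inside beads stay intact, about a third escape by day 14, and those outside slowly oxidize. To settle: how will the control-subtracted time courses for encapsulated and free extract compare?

Let's start with what ends up in the assay tube. Citrate pulls calcium out of the alginate, and we blend the whole jar, so we measure phenolics inside and outside the beads together. Release alone therefore adds no signal. Losses into the hardening bath don't matter either, because we match the free dose to the measured loading.

Could uneven bead size muddy the comparison? Smaller beads release faster, but dripping through one needle usually gives fairly uniform drops, and our one-third escape already covers the whole population. To erase the protection, we would need most of the load to escape early.

Next, does oxidation actually cost us signal? Oxidized grape seed phenolics keep some groups that react with Folin and DPPH, so both assays can understate the damage. That narrows the gap without reversing it. Suppose, purely for illustration, that free extract loses 30% of its response by day 14. In the bead jars, only a third is ever exposed, so we lose roughly 10% if it escapes immediately, and nearer 5% if it leaks steadily.

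After subtracting plain kefir at each time point, we should see the two curves start close together on day 1, assuming similar extraction recovery. The free extract then drifts down, while the encapsulated extract stays nearly flat or falls slightly, losing at most roughly a third as much. By day 14, encapsulated should be higher in both Folin and DPPH, with a modest gap if oxidation is very slow.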